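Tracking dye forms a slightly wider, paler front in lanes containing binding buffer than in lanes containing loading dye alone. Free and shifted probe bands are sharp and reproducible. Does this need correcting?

No, it doesn't need correcting. Salt and other ions in the binding buffer change the local conductivity as the sample enters the gel, so the dye spreads a little more and looks paler. Your free and shifted bands are what you measure, and they are sharp and reproducible.

Just use the same binding buffer in your probe-only lane, and top up titrations with protein storage buffer so that the lanes you compare contain equal salt. It would only be worth lowering the salt or loading less volume if the probe bands themselves began to smear or bend.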